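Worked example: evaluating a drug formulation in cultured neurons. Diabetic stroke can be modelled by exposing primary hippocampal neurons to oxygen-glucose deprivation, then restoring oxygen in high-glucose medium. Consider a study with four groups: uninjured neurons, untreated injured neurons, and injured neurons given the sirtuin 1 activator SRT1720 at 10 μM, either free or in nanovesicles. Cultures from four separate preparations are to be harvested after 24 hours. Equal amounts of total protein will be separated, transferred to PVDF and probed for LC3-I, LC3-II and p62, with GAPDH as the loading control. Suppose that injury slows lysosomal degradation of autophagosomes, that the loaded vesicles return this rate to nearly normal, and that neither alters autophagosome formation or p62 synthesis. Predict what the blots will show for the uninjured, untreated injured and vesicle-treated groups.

The obvious prediction is that LC3-II and p62 will accumulate after injury and fall back with treatment. LC3-I is lipidated to LC3-II as autophagosomes form, and p62 binds LC3 and is enclosed with the cargo. Lysosomes then destroy both p62 and the LC3-II on the inner membrane, so slower degradation leaves more of each.

Could the LC3-II band mislead us? It also strengthens when autophagosomes form faster, so a treatment that restored clearance while stimulating formation might leave it high. That would require a change in formation, however, and here formation is the same in all three groups. The p62 band provides a separate check: with its synthesis constant, faster autophagy would lower it, whereas impaired degradation raises it. Both markers therefore follow the rate of clearance in this example.

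Relative to GAPDH, uninjured neurons will show modest basal LC3-II and p62 bands. Untreated injured neurons will show stronger bands for both. LC3-I should change comparatively little, so the LC3-II/LC3-I ratio will also rise. GAPDH should be similar across the lanes.

The straightforward prediction holds. In vesicle-treated neurons, LC3-II, p62 and the LC3-II/LC3-I ratio will all be lower than in untreated injured neurons and close to uninjured levels, reflecting restored clearance of autophagosomes.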